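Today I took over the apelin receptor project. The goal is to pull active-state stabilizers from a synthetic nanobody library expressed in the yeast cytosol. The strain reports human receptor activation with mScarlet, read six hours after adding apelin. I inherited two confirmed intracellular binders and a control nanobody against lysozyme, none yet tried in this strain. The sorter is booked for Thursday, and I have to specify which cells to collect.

Most people would collect dim cells, expecting blocked G protein coupling. But a stabilizer might deliver enough extra receptor to the surface to raise output severalfold instead. That explanation is tentative and the direction varies, so I will measure it.

Before Thursday, I will titrate apelin with all three nanobodies in library format and compare background-subtracted signals at zero and maximal dose. If the binders inhibit, I go dim. If they enhance, I gate bright, loosely enough for twofold gains, then keep cells that stay at baseline without apelin.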